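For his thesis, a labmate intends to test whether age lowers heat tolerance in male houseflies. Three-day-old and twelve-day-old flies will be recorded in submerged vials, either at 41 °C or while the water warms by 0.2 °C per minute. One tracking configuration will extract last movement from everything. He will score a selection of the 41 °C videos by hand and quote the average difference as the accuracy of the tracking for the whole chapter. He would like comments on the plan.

A single accuracy figure would misdescribe half of this chapter. For houseflies in such vials, tracking places constant-heat knockdown ahead of the hand score, by as much as half an hour or so. With the threshold unchanged, it places ramp CTmax above the hand score. Readers given only the 41 °C check would take his CTmax values for underestimates when they should expect the reverse. The reason for the reversal is unresolved.

He should spread the hand scoring over all four combinations of age and assay. For each assay, he should report tracked minus hand-scored values and test both the method effect and the method-by-age interaction. Automation generally preserves relationships between groups, but not dependably enough to skip that test when age is the whole question.

He should also inspect ramp traces and replay endpoints that come well after activity has died away. Five extra minutes would mean 1 °C.

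I would approve the plan with those changes. He can keep tracked values that agree, compare ages within an assay under a stated constant offset, and hand-score any assay whose offset shifts with age.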